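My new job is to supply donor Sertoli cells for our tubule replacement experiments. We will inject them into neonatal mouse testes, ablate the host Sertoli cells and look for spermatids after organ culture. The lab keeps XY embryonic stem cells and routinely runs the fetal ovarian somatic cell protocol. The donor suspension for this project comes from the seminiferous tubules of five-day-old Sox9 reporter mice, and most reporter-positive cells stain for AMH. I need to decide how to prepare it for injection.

I should sort the live reporter-positive cells and inject them promptly, as for any primary Sertoli cell graft.

I did consider whether they need a WNT inhibitor first. That need arises when XY embryonic stem cells are taken through the ovarian somatic cell protocol, which makes them ovarian-like unless 20 μM IWR1 joins the BMP4 and FGF9 on day 4. My donors come from postnatal tubules. They acquired their identity in the animal and have never been through that induction, and their AMH staining fits this. There is no fate to redirect, and several days in induction medium would only add an untested variable.

I will therefore filter the suspension, exclude dead cells and doublets, collect the reporter-positive fraction and keep it cold. After checking viability and purity, I will inject the tubules, selectively ablate the host Sertoli cells and culture the tissue for five to seven weeks. Ablated tissue without donor cells will reveal any surviving host support. I will score spermatids only within tubules lined by donor cells.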